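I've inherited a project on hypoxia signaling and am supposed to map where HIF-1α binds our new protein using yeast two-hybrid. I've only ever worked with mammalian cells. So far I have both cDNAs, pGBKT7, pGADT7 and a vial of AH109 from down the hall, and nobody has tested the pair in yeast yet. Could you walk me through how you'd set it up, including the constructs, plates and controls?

I'd put your protein in pGBKT7 and HIF-1α in pGADT7, because HIF-1α's activation domains autoactivate as bait. Make full-length HIF-1α plus fragments covering roughly residues 1–400 (bHLH/PAS), 401–603 (degradation domain) and 604–826.

Co-transform AH109 by lithium acetate/PEG with about 200 ng of each plasmid, and grow on SD/−Leu/−Trp for three days at 30°C. Spot tenfold dilutions of three colonies, starting at OD600 0.5, on −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−His/−Ade. Score after three to five days.

Include every construct against the opposite empty vector, p53/T-antigen as positive and lamin/T-antigen as negative. Test your bait first, suppressing background with 1–10 mM 3-AT or truncating it if necessary.

Blot for Myc (bait) and HA (prey) before trusting negatives. Yeast won't reproduce HIF hydroxylation, so use mammalian co-IP if binding might require it.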